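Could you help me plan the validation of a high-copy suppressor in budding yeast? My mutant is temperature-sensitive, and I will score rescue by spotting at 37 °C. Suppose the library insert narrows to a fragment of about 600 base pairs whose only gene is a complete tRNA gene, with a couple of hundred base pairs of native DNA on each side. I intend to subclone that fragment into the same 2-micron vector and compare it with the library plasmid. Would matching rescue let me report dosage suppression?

Yes, it would, and ordinary subcloning is the right test.

Extra care is needed when the evidence rests on a protein with an altered C-terminus. An insert that cuts off a coding sequence can add vector-encoded residues, and an epitope tag can mimic that change, so both constructs rescue although the wild-type gene fails. This happens with Sgv1 in H3K36R yeast on caffeine. Your fragment carries an intact tRNA gene, which encodes no protein. There is no C-terminus to alter and no reading frame of your gene to follow into the vector.

I would proceed as follows.

1. Recover the library plasmid and transform it into a fresh culture of the mutant. This shows whether rescue travels with the plasmid or comes from a chromosomal change in the original colony.

2. Clone the fragment, with its native flanks, into the same 2-micron vector. Sequence it to confirm that the tRNA gene, including its anticodon, matches the wild type.

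3. Transform the mutant separately with empty vector, the library plasmid and the subclone. Include the wild-type strain with empty vector as a reference for full growth.

4. Grow several independent transformants of each under plasmid selection, adjust them to the same density, and prepare tenfold serial dilutions.

5. Spot all the strains together on selective plates. Incubate one set at the permissive temperature and another at 37 °C, and photograph the strains within each set at the same time.

6. Check that the permissive plates show even loading, and then compare the highest dilution at which each strain grows at 37 °C.

When the subclone outgrows empty vector and rescues about as well as the library plasmid, report the tRNA gene as a dosage suppressor. You need no further constructs to make that claim.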